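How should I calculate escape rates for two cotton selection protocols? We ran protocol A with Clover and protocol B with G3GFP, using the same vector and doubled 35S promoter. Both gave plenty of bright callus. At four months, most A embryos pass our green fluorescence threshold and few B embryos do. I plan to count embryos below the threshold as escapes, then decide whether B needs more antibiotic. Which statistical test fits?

Genotype the embryos before running any test or raising the dose. Your count assumes that both reporters remain equally detectable. G3GFP can match Clover in cotton callus and then become pale during embryogenesis, so many of your supposed escapes may be transgenic. Doubled 35S can drive strong fluorescence at four months, as your Clover material shows, which makes the protein the first suspect.

Sample embryos from independent lines in each protocol, regardless of brightness. Run transgene PCR with an endogenous gene as a DNA control, and check for residual Agrobacterium. Then calculate:

Escape rate = transgene-negative lines / lines successfully tested.

Fisher's exact test can compare those proportions. Count sibling embryos as one line.

The reporter ranking rests on one cultivar, so verify it in yours. Image callus and stage-matched embryos from several confirmed lines with unchanged settings, subtract empty-vector background, and see whether the G3GFP-to-Clover ratio falls. Use a western blot before blaming silencing. Next time, put Clover or sfGFP in both protocols.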